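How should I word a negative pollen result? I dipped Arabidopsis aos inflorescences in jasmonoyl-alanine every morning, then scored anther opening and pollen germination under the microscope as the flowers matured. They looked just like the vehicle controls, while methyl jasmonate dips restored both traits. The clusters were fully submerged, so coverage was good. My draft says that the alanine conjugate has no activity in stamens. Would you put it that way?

I would write that dipping did not restore anther function and that activity remains unresolved. Your protocol would probably also label JA-Ile, the plant's own active hormone, as inactive. Applied to the outside of buds, it gives essentially no fertility rescue.

Submerging a cluster wets its surface, but the anthers must respond while still enclosed. Methyl jasmonate is volatile and far less polar than a conjugate, so its success shows only that your plants can respond. Scoring pollen leaves that difficulty in place, and detecting your compound in ground-up flowers would not locate it in the anthers.

Dip at least six plants per group daily for two weeks in 500 µM JA-Ile, 440 µM methyl jasmonate or 0.1% Tween-20 vehicle, keeping the methyl jasmonate group apart. Evidence on dipping is thin, and this checks it directly. If JA-Ile fails, try placing solution inside buds, an unproven but sensible route. Retest your candidate once JA-Ile works reproducibly by the identical procedure. Failure then would mean lower activity or poorer delivery.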